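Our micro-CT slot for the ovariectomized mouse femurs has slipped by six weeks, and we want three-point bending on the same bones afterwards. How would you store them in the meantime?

I would freeze them unfixed at minus 20 °C, wrapped in gauze soaked in PBS or saline. Six weeks of this has little effect on bending properties or micro-CT measurements. Avoid formalin, which cross-links collagen, and ethanol, which dehydrates bone and makes it more brittle.

Remove most of the muscle without nicking the shaft, wrap each femur separately, and seal it in a small labelled tube. Use a freezer without automatic defrost, since drying is the main risk. A minus 80 °C freezer is also fine, provided sham and ovariectomized bones are treated identically.

For scanning, thaw in small batches and keep the bones in PBS or wet gauze in a sealed holder. Ideally, bend them that day or after a night at 4 °C. Otherwise, refreeze them all, keeping the number of cycles low and equal. Before bending, let them reach room temperature in PBS for about an hour, and test them wet.

If they are already in ethanol, leave them there and rehydrate overnight in cold PBS before bending. If they have been in formalin, use the unfixed opposite femurs for mechanics if you have them.

Ask for the midshaft to be scanned as well as the distal metaphysis, because you will need its geometry to estimate modulus and strength.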